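A hasty reader would say that trimming a DNA replication origin has strengthened it, because more new DNA is detected at a nearby test site. But that site samples one point on a peak, and the deletion has pulled it nearer the summit. Any single-position reading on a slope mixes location with amount.

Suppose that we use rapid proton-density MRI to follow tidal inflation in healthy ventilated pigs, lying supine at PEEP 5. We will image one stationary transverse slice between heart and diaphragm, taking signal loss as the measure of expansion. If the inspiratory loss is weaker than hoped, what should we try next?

Again, one position is read while the material shifts.

| Origin assay | Lung imaging |
|---|---|
| Test site | Stationary slice |
| Peak of new DNA | Density gradient along the lung |
| Deletion | Caudal movement on inspiration |
| False gain in strength | Expansion possibly understated |

The last row rests on CT, where pig lung at this level can get about 3 HU/mm denser towards the hila. Denser tissue arrives with each breath, making the observed fall conservative. MRI may suffer likewise, but CT findings vary between laboratories, and the figure won't convert directly into signal.

Test this before altering ventilation:

- Image three adjacent slices during breathing, excluding large vessels and bronchi.
- Fit inspiratory signal against position, with cranial increases positive.
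- Register expiratory and inspiratory volumes to find caudal displacement.
- Subtract gradient × displacement from the inspiration-minus-expiration change.
- Compare this unvalidated estimate with tracked tissue, which should show a similar loss.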